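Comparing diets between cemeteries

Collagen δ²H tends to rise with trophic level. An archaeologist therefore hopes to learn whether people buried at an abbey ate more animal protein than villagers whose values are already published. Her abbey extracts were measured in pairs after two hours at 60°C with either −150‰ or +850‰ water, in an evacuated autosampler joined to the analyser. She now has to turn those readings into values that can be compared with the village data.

The dietary conclusion depends on how much exchangeable hydrogen she subtracts. Her online procedure should exchange about 6%, roughly 5–10%, leaving pairs about 60‰ apart. The often quoted 17–25% derives largely from offline procedures, possibly inflated by re-adsorbed vapour. It remains a poor guide even when discounted for gentle heating.

Consider collagen whose true value is +40‰, ignoring fractionation. With 6% exchange in the lighter water, it reads about +29‰. Correcting as though 20% had exchanged returns about +73‰. That excess of more than 30‰ could be mistaken for a diet much richer in meat.

She should instead calculate each individual's fraction as f = (δheavy − δlight)/(1000α), stating the fractionation factor α. The exchanged hydrogen has δex = α(δwater + 1000) − 1000, and the value to interpret is (δtotal − fδex)/(1 − f).

Before comparing cemeteries, she must establish how the village samples were equilibrated and whether their fraction was measured or assumed. Laboratories report mixed results and have no agreed fraction, so her own pairs and standards must confirm the expectation.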